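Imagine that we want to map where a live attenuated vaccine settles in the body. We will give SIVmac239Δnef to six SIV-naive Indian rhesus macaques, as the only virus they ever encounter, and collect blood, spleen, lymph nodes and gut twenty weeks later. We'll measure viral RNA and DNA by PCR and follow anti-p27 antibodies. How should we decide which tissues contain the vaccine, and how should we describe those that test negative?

The most important step is to establish what your PCR can detect in each tissue, because a negative result means little until you know how much amplifiable material went in. Spike known amounts of standard into extracts of naive spleen, node and gut, and determine the detection limit for each.

At necropsy, take several pieces from every organ, since infection can be patchy. Change instruments between sites, and preserve the RNA promptly. Extract the samples alongside blanks, then run replicate reactions for a region the vaccine retains, such as gag. Include a standard curve and no-template wells, and for RNA, include reactions without reverse transcriptase. Use a single-copy host gene to express DNA as copies per million cells, and express RNA relative to the amount of input. Check plasma RNA and anti-p27 seroconversion to confirm that the vaccine took.

Now, some of you will remember that negative PCR deserves a second look in these monkeys. When vaccinees are challenged intravenously with SIVmac239, lymph node CD8+ T cells respond to Nef even among animals that seem completely protected. That is probably the footprint of a challenge infection that was held down or removed. Before claiming sterilising immunity in such an experiment, you would test nodes and spleen for Nef traces against matched, unchallenged vaccinees.

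But look at what our six animals receive. They get the vaccine and nothing else. There is no wild-type virus to leave a footprint, and we are making no claim about protection. Nef peptide stimulation and wild-type Nef staining would tell us nothing about where a vaccine lacking Nef has gone.

So we proceed in the ordinary way. Call a tissue positive when its replicates amplify and the controls behave, report RNA and DNA separately, and describe the rest as "not detected", with the detection limit alongside.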